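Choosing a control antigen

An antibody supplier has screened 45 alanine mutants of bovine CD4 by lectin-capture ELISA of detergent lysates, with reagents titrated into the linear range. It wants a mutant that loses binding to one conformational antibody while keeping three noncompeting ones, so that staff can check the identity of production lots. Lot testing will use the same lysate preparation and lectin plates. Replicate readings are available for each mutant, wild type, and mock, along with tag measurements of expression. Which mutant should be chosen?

Choose directly from the ELISA readings. Confirmation on cells becomes necessary when binding in a lysate is used to claim that a membrane protein's fold tolerates substitution, because mutants that look intact after extraction and capture can look impaired in cells. Here the antigen will be used as a lysate on lectin plates, exactly as it was screened. The measurement already answers the supplier's question.

For each antibody, calculate percent binding as 100 × (mutant − mock)/(wild type − mock). Put aside mutants expressing below about 40% of wild type, and those for which all four antibodies fall below 50%, since a general loss cannot identify a particular antibody. Among the remainder, require binding below 25% for the antibody being checked and above 75% for each of the other three. Prefer a well-expressed mutant that clears these limits comfortably in every replicate.

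The product record should describe the chosen control as selectively losing that antibody's binding after solubilization and lectin capture. Lot testing can then proceed.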